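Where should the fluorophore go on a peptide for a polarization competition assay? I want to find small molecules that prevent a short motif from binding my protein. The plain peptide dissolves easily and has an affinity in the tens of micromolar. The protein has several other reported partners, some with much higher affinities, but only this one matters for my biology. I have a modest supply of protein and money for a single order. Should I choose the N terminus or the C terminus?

First check whether a tighter partner uses the same site, looking for shared key residues, interchangeable motifs, or mutations that disrupt both interactions. If one does and is likely to tolerate a dye, label its proven binding fragment and order your motif unlabeled. Your motif would stay mostly free at modest protein concentrations, and a dye at either end could make it insoluble. Check the new tracer's solubility and Kd, bind about half of it, and require your unlabeled motif to displace it. Confirm hits against your actual partner, because compounds selective for one interaction may behave differently against the other.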